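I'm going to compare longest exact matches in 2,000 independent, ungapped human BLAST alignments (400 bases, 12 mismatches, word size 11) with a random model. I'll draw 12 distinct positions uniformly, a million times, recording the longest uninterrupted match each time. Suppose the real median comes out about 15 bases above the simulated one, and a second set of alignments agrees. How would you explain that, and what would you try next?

Twelve mismatches split the 388 matching bases into 13 runs, so uniform placement should give a median longest run of roughly 90 bases. Could the simulation miss its true median by 15? With a spread of roughly 30 bases and a million draws, its sampling error is a few hundredths of a base, or at most one after integer rounding. Even your 2,000 alignments fix their median to about a base, and the second set agrees. BLAST seeding isn't selecting for long runs either, since every possible arrangement has one of at least 30 bases, well above 11.

That leaves the assumption of uniform placement. When mismatches bunch together, they leave longer clean stretches elsewhere. Conserved segments, local variation in mutation rate and events that change neighbouring bases together could all do this.

So I'd explain the excess as real clustering of mismatches. Next, compare the distances between successive mismatches with the simulation, split the alignments by coding and repeat annotation, and see whether a model with regional rates and occasional adjacent changes recovers the 15 bases.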